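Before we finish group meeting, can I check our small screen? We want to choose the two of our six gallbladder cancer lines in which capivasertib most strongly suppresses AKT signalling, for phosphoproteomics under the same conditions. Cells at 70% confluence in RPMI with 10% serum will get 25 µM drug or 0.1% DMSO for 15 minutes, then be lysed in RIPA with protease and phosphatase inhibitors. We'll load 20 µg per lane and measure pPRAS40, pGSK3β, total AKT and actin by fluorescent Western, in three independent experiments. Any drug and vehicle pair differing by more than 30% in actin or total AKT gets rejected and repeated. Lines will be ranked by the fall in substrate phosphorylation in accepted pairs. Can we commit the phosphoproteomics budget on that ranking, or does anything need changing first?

We should start with what capivasertib does besides blocking AKT. As an ATP-competitive inhibitor, it typically increases phosphorylation of AKT itself, which would mislead us if we ranked on pAKT. We are reading substrates, so that problem falls away. At 25 µM it may also inhibit related kinases, some of which phosphorylate GSK3β, but pPRAS40 gives us a more AKT-specific readout alongside it. The dose could push several lines to near-complete suppression, yet we want strong responders under exactly these conditions, so a tie at the top would give us equally good choices.

Could the rejection rule throw out our best responders? Fifteen minutes is enough for substrate phosphates to turn over, but very short for a 30% change in AKT or actin abundance. The drug can favour AKT's association with membranes, but RIPA solubilizes that pool, so we should not lose it in the pellet. The extra phosphorylation could matter if our total AKT antibody binds less well when the tail around Ser473 is modified. Nothing here says it does, but we can avoid that risk simply by our choice of antibody. The rule should then catch loading and transfer errors, as intended.

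Then we have the background ingredients. DMSO at 0.1% should do little, and the vehicle control covers it. Serum binds some drug, which matters little at this dose and will be the same in the phosphoproteomics. Serum also drives AKT, giving us a signal to suppress, and any stimulation during dosing is shared by both members of a pair. The phosphatase inhibitors preserve that difference after lysis, while comparing each line with its own vehicle accounts for differing substrate abundance. Three independent experiments should separate strong responders from weak ones.

I am fairly confident the design is sound. Let's run it as planned, using a total AKT antibody that is insensitive to phosphorylation, and commit the budget to the top two lines.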